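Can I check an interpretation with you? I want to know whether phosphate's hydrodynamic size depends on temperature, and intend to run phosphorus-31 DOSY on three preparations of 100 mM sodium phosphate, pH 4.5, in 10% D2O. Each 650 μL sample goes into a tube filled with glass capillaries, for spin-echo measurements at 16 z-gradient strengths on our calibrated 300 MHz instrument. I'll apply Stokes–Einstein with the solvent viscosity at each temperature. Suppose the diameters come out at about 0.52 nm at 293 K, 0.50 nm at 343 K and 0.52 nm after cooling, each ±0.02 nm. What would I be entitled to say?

My first thought is convection at 343 K, which would inflate diffusion and shrink the apparent diameter. But convective drive falls very steeply with channel width, and the capillaries divide the sample into narrow channels. To hide real growth, residual flow would have to be substantial and also happen to cancel it, which I find unlikely.

Stokes–Einstein assumes a large sphere in a continuous solvent, whereas phosphate is only about twice the size of water. That makes the absolute diameter an effective one, but the correction largely cancels when I compare the same ion across temperatures using the appropriate viscosities. It does remain the same ion, since pH 4.5 is far from both neighbouring pKa values and dihydrogen phosphate dominates throughout.

The difference is 0.02 nm against a combined uncertainty of about 0.03 nm. I would say that phosphate's effective hydrodynamic diameter is about 0.5 nm under these conditions, with no detectable difference between 293 and 343 K and no lasting change after heating. This is a population average, so changes of a few percent or very rare assemblies remain possible, but the 0.50 nm reading is not evidence of shrinkage.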